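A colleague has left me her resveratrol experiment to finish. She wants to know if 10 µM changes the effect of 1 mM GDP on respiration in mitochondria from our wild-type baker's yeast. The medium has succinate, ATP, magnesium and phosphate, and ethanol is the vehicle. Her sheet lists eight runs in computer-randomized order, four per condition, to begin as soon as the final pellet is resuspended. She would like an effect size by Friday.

What worries me is slot one. GDP can lift respiration around 2.3-fold there, but only around 1.25-fold in later aliquots. On a baseline near 200 nmol O/min/mg, I'd expect a gain of about 250 once and about 50 for hours afterward. If ethanol draws that slot, its mean becomes 100 and inert resveratrol seems to halve the response. If resveratrol draws it, it seems to double the response. Her randomization can't rescue either case.

So I need extra aliquots. The first gets GDP with no treatment, and I'm committing now to reporting it on its own. After 15–30 minutes I'll start ethanol runs, subtracting each baseline and noting time since isolation. When two consecutive gains agree within our electrode's usual repeatability, I can interleave the conditions in balanced order. The scatter will tell me whether four each is enough. One more ethanol run will close the day.

This behavior is known from just one lab and strain, so my own controls must show that our preparation levels off and stays there.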